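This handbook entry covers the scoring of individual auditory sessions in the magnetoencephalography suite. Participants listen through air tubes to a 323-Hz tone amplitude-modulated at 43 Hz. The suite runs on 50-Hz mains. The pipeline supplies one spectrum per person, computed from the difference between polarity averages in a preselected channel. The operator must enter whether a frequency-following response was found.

1. Test 280, 323 and 366 Hz in everyone. The tone contains all three, and healthy participants may respond detectably at a sideband alone.
2. Confirm that no target coincides with mains harmonics or appears with the tubes clamped, because artifacts can imitate responses.
3. Compare each target's power with neighboring noise bins using an F test at 0.05/3, since three tests give three chances of error.
4. Enter "present," with the frequency, if any passes. Reserve "not detected" for failure at all three, because scoring only the carrier undercounts responders.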